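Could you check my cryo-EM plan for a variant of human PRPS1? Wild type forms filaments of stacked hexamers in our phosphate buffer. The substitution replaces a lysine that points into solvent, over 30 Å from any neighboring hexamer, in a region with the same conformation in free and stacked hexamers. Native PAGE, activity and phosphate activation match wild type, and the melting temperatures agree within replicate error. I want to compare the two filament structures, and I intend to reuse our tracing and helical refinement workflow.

Your plan is appropriate. Normal gels and activity can conceal a loss of filaments when a substitution affects an assembly contact, including a residue that supports the contacting backbone or reorients during stacking. That situation, particularly with reduced thermal stability, calls for picking the free building block first. Your lysine is far from the neighboring hexamers and its region does not move on assembly, so that concern does not apply. The unchanged melting temperature agrees with this reading.

1. Prepare the variant in the phosphate buffer and at the concentration that give good wild-type filaments. Check that it remains soluble with any ligands you add, and freeze it with your established settings.

2. Screen the grids as usual. Choose areas with thin ice and well-separated filaments, and look over the raw micrographs before starting the long collection.

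3. Correct beam-induced motion and estimate the contrast transfer function. Run the filament tracer with the wild-type diameter, and check its picks by eye on a handful of images.

4. Extract overlapping segments with your existing box size, spaced by about one hexamer rise. Use reference-free 2D classification to remove crossings, contamination and poorly ordered segments.

5. Begin helical refinement from a low-pass-filtered reference. Use the wild-type rise and twist as starting values and allow both to refine, so that a small real difference can emerge. If the filaments flex, follow with local refinement of a central hexamer.

6. Estimate resolution from independent half maps, fit the model, and compare the substituted site, the stacking contacts and the helical parameters with wild type. Confirm that both datasets have calibrated pixel sizes before interpreting a change in rise.

Exposed side chains often have weak density, so the substitution itself may be hard to see even in a good map. Rely on sequencing of the construct to confirm its identity.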